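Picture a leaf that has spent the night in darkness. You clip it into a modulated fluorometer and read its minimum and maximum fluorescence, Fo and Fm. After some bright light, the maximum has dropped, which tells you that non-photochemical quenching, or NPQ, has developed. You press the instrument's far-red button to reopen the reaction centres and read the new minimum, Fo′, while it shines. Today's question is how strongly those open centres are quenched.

A quick answer could miss half the quenching, because that button can also turn up the measuring light. Suppose the true minimum falls from 100 to 94, while the beam brightens by 3%. Your screen shows about 97, and you blame the leaf for something the instrument did.

So begin with an inert fluorescent standard, which, unlike a leaf, has no centres to open. At your working settings, divide its signal with far-red by its signal without. Call that g. Try a non-fluorescent blank too, in case there is an added offset.

Now collect your data. After Fo and Fm, work through several intensities of red light, so that the chloroplasts stay put. Follow each with roughly ten seconds of far-red to read Fo′. Then fire a saturating pulse, taking F′ just beforehand and Fm′ at the top. Carry on pulsing twice a minute through five minutes of recovery.

Make two corrections, in order. Divide each far-red reading by g, which you can skip if g is one. Then take the constant photosystem I signal away from everything, or you will underestimate again. Measure it, or explore values around 30% of Fo.

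Closed-centre NPQ is Fm/Fm′ − 1. Open-centre NPQ is (Fo/Fo′ − 1) × Fm/Fo. That final factor, at least five in a healthy leaf, allows for competition from photochemistry. And never let software supply Fo′ from Fm′, because it assumes the very equality you are testing.

You might object that quenching relaxes during those ten seconds. It can, so regress Fm/F′ − 1 on Fm/Fm′ − 1. Each pair spans under a second, with the open reading first, so relaxation cannot make the open value the smaller one. Use only almost fully and equally reopened points, with actinic light off. Fit each leaf alone, since photoinhibition and state transitions can shift the intercept from its expected Fm/Fo − 1. Your slope should agree with your direct open-to-closed ratio. Roughly two thirds is plausible for wild-type Arabidopsis, although why the states differ is still unsettled.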